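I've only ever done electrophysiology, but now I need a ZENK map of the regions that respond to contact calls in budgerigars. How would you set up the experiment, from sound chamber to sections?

I'd compare contact calls, a matched noise control and silence, with about six usable birds per group, balanced for sex. Unlike electrophysiology, each bird gives you one condition, so first pilot two call birds and two silent birds to check induction and staining.

- Acclimate birds to the chamber over several days, then isolate them overnight to lower baseline ZENK. Test at the same time each morning.
- Play 30 minutes of unfamiliar calls at 65 to 70 dB SPL at the perch. Use several exemplars to limit habituation, with different sets across birds, and match the noise for envelope and level.
- Leave the bird in silence for another hour, then deeply anesthetize it at 90 minutes from onset, near the protein peak.
- Perfuse with saline and 4% paraformaldehyde, postfix overnight, sink in 30% sucrose and freeze.
- Cut 40 µm sections into four series: one for ZENK, one for Nissl and two stored in cryoprotectant. Coronal sections suit a broad survey, while sagittal ones show NCM and CMM particularly well.

Stain free-floating with DAB, including every group in each batch. Get an Egr-1 antibody with recent validation in birds and titrate it on pilot tissue, since the Santa Cruz polyclonal in many older papers is discontinued. Count blind in NCM, CMM and MLd, plus the vocal nuclei, including NLC and AAC. Field L2 expresses little ZENK despite firing vigorously, so a blank there is normal.

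The main traps are calling back and moving. Calling induces ZENK in vocal nuclei and adds auditory stimulation, while hopping induces it right beside those nuclei, mimicking a hearing response. Testing all groups with the lights off usually reduces replies, but birds may still hop, so record sound and infrared video from an hour before playback. Base your map on awake, quiet, nearly still birds, setting one cutoff from resting controls before viewing sections. Analyze the rest separately, with calls and movements as covariates. The usable fraction is uncertain, so film a few extra playbacks first: if half qualify, test twelve to keep six. If silent birds stain heavily, check their recordings first for calling, movement or chamber noise.

If no antibody works well, switch to in situ hybridization and collect brains 30 minutes after onset. Settle that during the pilot, because it changes the timing for every bird.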